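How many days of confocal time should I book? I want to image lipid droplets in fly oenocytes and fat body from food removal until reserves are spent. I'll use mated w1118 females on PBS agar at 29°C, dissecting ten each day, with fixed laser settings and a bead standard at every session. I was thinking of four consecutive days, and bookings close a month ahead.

Drift between sessions is what most imagers would query, and your bead standard covers it. Before booking, ask what sets the length of the experiment. You can only sample while there are survivors, and a deprivation treatment that also disturbs things besides energy may remove them before the process has finished. A schedule fitted to that treatment inherits its early cutoff.

Four days may well suit phosphate-buffered saline (PBS) agar, but flies on it can die with their potential fasting time unused. You would see the fat body lose lipid and the oenocytes gain it, which takes roughly three days, and call that the ending. In flies that live longer, oenocyte droplets then decline, and small droplets turn up in the adjacent fat body after about day five.

To reach that phase, starve them on 2% agar containing only the salts, trace metals and buffer of the holidic diet. This stretches survival to as much as ten days at 29°C. Why it works is unresolved, and the evidence is slim, so don't treat ten as your median. Use the time before bookings close for a survival pilot on this medium, PBS agar, water agar and a pH-matched version lacking acetic acid. Keep 15 females per vial at 65% humidity, flipping on alternate days. Then start enough vials to leave ten live flies for each dissection, and book through at least day seven, or longer if the pilot supports it.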